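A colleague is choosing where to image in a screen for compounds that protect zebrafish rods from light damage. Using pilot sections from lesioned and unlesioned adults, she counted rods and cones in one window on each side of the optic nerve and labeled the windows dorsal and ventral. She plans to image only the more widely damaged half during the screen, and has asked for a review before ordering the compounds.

These windows could select the less affected half. Because the nerve head is ventrally placed, the "dorsal" window can catch a central rod lesion that lies mainly in the ventral half.

She should return to the full sections, trace each retina from margin to margin, and bisect that arc. She should then mark each subtype's lesion borders, using a fixed rhodopsin threshold against matched control positions for rods. Dividing the lesion length within each half by that half's length gives the comparison she needs. The rod map should determine where she images.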